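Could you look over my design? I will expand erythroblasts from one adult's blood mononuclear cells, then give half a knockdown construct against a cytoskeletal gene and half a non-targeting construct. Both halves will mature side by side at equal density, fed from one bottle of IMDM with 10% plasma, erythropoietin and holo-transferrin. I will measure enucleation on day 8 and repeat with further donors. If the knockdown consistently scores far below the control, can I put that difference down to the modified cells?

Yes, you can. The basal medium becomes a suspect when a whole culture gives few reticulocytes, or when the cultures being compared grow in different bases. With your kind of cells, IMDM gives around a quarter enucleated on day 8, whereas human plasma-like medium gives over half. However, both of your groups are fed from one bottle, so a difference in base cannot account for a gap between them.

Run the experiment as you describe it.

1. Verify the knockdown, and keep the feeding schedule identical in both groups.
2. On day 8, score CD235a-positive, DRAQ5-negative cells as enucleated, and check their appearance on cytospins.
3. Count the cells, leaving out extruded nuclei under 7 µm. Multiply by the enucleated fraction to obtain reticulocyte yield.
4. Compare each knockdown with the control from that same donor.

A second, independent construct is the usual check against off-target effects. Keep your IMDM, and report a consistent deficit as a property of the knockdown cells under these culture conditions.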